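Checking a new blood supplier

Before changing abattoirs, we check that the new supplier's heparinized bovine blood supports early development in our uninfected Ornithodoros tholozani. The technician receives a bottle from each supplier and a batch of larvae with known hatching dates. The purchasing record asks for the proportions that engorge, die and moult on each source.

Run this check with the larvae immersed in the blood overnight. They appear too small to attach to a membrane, so a conventional feeder could make both sources look poor regardless of quality.

1. Keep the larvae dark at 25°C and 80% relative humidity until they are 14–32 days old. Feeding them earlier has not been validated.
2. Confirm that both bloods are no more than a week old and test negative for Borrelia by PCR. This limits deterioration and protects the colony's uninfected status.
3. Pipette 100 µL into each 1.5 mL conical microcentrifuge tube and put five larvae into the liquid. Direct contact is the essential feature, because it lets them drink without attaching. Prepare just a few tubes per source initially.
4. Stand the tubes in a 35°C water bath overnight. Record the hours and match them between sources, as the ideal time is unknown and unequal exposure would confuse the comparison.
5. Withdraw the blood, wash three times with phosphate-buffered saline and dry the larvae on tissue. This leaves them clean enough to score and store.
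6. Count engorged and dead larvae, dividing each count by the total exposed so that losses are not hidden. Occasional deaths, up to about one in ten, are to be expected.
7. Give every engorged larva a tube of its own, with two holes in the lid covered from inside by breathable tape. This admits air while preventing escape. Return the tubes to the conditions in step 1.
8. Offer unfed larvae the meal again a week later, using fresh blood, since they may still feed.
9. Divide the number that moult by the number engorged, which separates development from feeding success. Wait for first-stage nymphs before enlarging the check or approving the supplier.

These settings work but may not be the best, and any effect of immersion on later behaviour is unknown. Note the feeding history on each tube.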